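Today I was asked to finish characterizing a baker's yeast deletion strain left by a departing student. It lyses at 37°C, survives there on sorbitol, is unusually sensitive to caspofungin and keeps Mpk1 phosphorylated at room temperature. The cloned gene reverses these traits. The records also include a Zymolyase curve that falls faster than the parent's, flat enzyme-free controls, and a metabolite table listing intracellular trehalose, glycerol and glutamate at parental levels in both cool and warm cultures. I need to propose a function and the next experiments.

My first thought is that this gene helps build or maintain the wall. That inference goes wrong when a mutant accumulates glycerol, because the resulting turgor can produce the same lysis, drug response and kinase signal in a cell whose wall has been reinforced. In that case I would expect several times the normal glycerol content, usually with slow enzymatic digestion, and I would test for suppression by deleting both GPD1 and GPD2.

The metabolite table answers that concern. Intracellular glycerol matches the parent, including in the cool cultures where Mpk1 is already active. There is no surplus to account for the stress. The rapid digestion points the same way, and the flat controls show that water alone did not burst the cells. I will take the ordinary interpretation and spend my time on the wall.

I will begin by confirming the deletion in a fresh streak from the freezer, then grow it beside the parent and the complemented strain at a permissive temperature. From replicate log-phase cultures I will prepare walls and quantify glucan, mannan and chitin against dry weight. That should tell me which component to pursue.

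Next I will stain with calcofluor white and watch where cells rupture after warming. Failure at small buds would direct me toward new wall synthesis, while failure at the neck would suggest a problem with septation. I should treat brighter chitin staining as possible compensation.

After that I will tag the protein, verify that the tagged version still complements, and find out whether it sits at the surface or along the secretory pathway. Finally, I will cross the deletion to mutants affecting whichever polymer has changed and look for genetic interactions.

My proposal will say that the gene is required for a normal cell wall, with its biochemical role still to be determined.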